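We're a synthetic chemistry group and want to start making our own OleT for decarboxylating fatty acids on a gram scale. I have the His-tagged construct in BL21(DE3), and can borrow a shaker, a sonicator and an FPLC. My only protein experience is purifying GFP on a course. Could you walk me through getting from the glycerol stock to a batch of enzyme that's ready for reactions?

Streak the stock on selective agar, grow a colony overnight, and dilute 1:100 into Terrific Broth with antibiotic, using 500 mL per 2 L flask. Shake at 37 °C to an OD600 of 0.6 to 0.8. Cool to 20 °C, add 0.2 mM IPTG and 0.5 mM 5-aminolevulinic acid (a heme precursor), and harvest after 20 hours. You'll also need a refrigerated centrifuge.

Resuspend at 5 mL per gram in 50 mM potassium phosphate, pH 7.8, with 500 mM NaCl, 10% glycerol and 20 mM imidazole. Keep at least 300 mM NaCl, because OleT precipitates in low salt. Sonicate on ice in short pulses for five minutes total, then spin at 20,000 g for 40 minutes.

Even with the precursor, much of the OleT can lack heme, so load it now. Measure total supernatant protein by Bradford and stir in 0.02 mg hemin per mg, freshly dissolved in a little dilute NaOH. Recheck the pH, mix gently for 16 hours at 4 °C in darkness, and spin again.

Load the filtered supernatant onto a 5 mL nickel column, wash with 75 mL of the lysis buffer, and elute with 250 mM imidazole. Pool the red fractions, exchange into imidazole-free buffer on a desalting column to remove leftover hemin and imidazole, which binds heme, and freeze aliquots at minus 80 °C.

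Check purity by SDS-PAGE and quantify by heme, using a pyridine hemochrome assay, because total protein still includes heme-free enzyme. Fatty acid should shift properly bound heme's absorbance toward 390 nm. Test 1 µM enzyme on 0.5 mM myristic acid, adding 1 mM peroxide gradually over an hour to limit inactivation. Size your scale-up from that turnover number. For grams, clarified lysate can save considerable work, although its catalase competes for peroxide.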